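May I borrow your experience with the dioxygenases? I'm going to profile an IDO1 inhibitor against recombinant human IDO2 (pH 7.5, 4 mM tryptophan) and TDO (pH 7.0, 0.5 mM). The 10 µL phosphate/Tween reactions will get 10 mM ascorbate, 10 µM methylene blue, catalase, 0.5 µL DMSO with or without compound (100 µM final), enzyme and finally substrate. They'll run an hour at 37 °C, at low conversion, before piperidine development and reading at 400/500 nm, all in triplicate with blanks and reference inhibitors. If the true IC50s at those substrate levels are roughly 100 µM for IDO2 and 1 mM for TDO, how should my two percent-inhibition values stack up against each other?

Let's put the relation on the board: for an ordinary inhibition curve with a slope of one, fractional inhibition is I/(I + IC50). That gives us 100/200 for IDO2 and 100/1100 for TDO. The IC50s already apply at our substrate levels, so we need no further correction for tryptophan competition.

Could 5% DMSO distort that? It may change the two enzymes' activities by different amounts, but we divide each by its own control containing the same DMSO. The solvent would have to alter inhibitor binding substantially or leave almost no signal, and our vehicle wells and reference inhibitors should expose a serious problem.

Next, we're borrowing an IDO1 assay, so what does it rely on? It needs a heme enzyme kept reduced and N-formylkynurenine for piperidine to convert into the fluorophore. IDO2 and TDO both make that product and work with ascorbate and methylene blue. Any difference in development yield between the buffers cancels within each enzyme's comparison. IDO2 is sluggish, and 4 mM tryptophan can raise the background, but matched enzyme-free blanks handle that, and tryptophan itself barely absorbs at 400 nm. Low conversion keeps substrate depletion from compressing the inhibition.

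So we should see roughly 50% inhibition of IDO2 and 9% of TDO, a gap of about 40 percentage points. The tenfold potency difference appears as only a five- to sixfold difference in inhibition because the curve saturates. The TDO value may be hard to distinguish from zero, so we'd describe it as little inhibition at 100 µM.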